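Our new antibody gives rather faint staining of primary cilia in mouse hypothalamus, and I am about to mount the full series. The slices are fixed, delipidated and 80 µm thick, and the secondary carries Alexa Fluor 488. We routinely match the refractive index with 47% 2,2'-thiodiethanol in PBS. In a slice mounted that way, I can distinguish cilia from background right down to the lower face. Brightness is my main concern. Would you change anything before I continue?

I would keep your routine. Weak Alexa Fluor 488 staining calls for a change of medium when the mountant is rich in iohexol or a related iodinated contrast agent, as RIMS is. Those compounds suppress xanthene fluorescence, and the answer then is to use less and obtain the refractive index from other solutes. Your mixture consists of thiodiethanol and PBS, so it has no contrast agent to reduce. You can also already see through the entire slice. Moving to OPTIClear would introduce 32% iohexol for depth that you do not need.

Wash the series and equilibrate it in your 47% solution for the time you normally allow. Mount in the same liquid, using spacers to avoid squashing the tissue. Set the laser power and gain on a representative slice, and confirm with a control lacking primary antibody that the faint structures depend on the new antibody. Then acquire the stacks promptly, holding the settings and soaking time steady from one animal to the next.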